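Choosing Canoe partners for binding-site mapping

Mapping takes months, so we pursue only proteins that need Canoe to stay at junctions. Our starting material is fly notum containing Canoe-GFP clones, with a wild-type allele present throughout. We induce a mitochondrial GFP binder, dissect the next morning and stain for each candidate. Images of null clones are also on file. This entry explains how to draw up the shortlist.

1. Reject nobody on the existing images. Null tissue may have adapted, and a partner released during induction could return long before morning.

2. Fix as induction ends, then every hour. This matters most, because displacement can fade within the first hour.

3. Run the experiment with and without the wild-type allele, and stain to locate untagged Canoe. Trapping a tagged scaffold can disable complexes containing normal protein while leaving its western band intact.

4. Find the true baseline. Record cytoplasmic signal in equal circles, clear of membranes, in successive cells on each side of the clone. Average per animal and use cells beyond any elevation as references, since disruption can cross clone borders.

5. Check heat-only, binder-only and uninduced animals, plus total partner levels and junction integrity, to exclude stress and degradation.

6. Shortlist candidates whose early release repeats with a second removal tool.

These precautions come from Dishevelled in the wing. Steps 2 to 4 will show whether Canoe behaves similarly.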